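Why would waiting longer give a smaller count? I've been reading about Anaplasma bacteria, which are counted by the compartments they form inside cultured cells. These start emptying within a day, so a late count misses infections. A protein-synthesis inhibitor, added before release begins, preserves them. The general point is that a marker can expire while the experiment continues.

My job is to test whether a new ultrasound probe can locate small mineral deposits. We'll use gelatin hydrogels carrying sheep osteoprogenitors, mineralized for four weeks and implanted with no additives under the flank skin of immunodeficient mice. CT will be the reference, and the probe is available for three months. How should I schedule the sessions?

I too am relying on a marker to wait for me, and turnover may remove it first. My deposits correspond to the compartments, and resorption to their emptying, though the mechanisms differ. Late sessions could leave the probe nothing to find.

With human cells in gelatin methacryloyl and no BMP-2, mineral is visible in weeks 1–3 and resorbed after about week 5, on slender evidence. Sheep cells may differ, so I'll first scan a few implants weekly through week 5, dividing each one's mineral content by its starting value. I'll provisionally book the probe for weeks 1, 2 and 3, with same-day CT. If we need later sessions, I'll add BMP-2 at implantation. Unlike the inhibitor, it induces bone instead of freezing the target, so each session will still need its own reference scan.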